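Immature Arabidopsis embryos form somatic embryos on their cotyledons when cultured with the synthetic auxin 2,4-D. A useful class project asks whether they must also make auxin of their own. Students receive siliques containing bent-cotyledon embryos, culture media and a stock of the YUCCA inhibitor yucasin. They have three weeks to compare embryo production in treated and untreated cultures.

Only living explants can produce embryos, so yield reflects survival as well as development. Plating straight onto yucasin can kill the entire treated group, making a partial effect look like an absolute requirement. A thriving control offers no protection against this mistake. The remedy is to withhold the inhibitor for the first day.

Start every explant on solid B5 containing 2% sucrose and 4.5 µM 2,4-D. The next day, transfer them to the same medium with 50, 100 or 150 µM yucasin, or with solvent alone, keeping DMSO at 0.1%. Score survival and growth throughout. On day 14, move them to half-strength MS with 1% sucrose and no 2,4-D, and count embryos seven days later. Base conclusions on a dose that lowers yield while leaving the tissue alive.

An empty dish that was treated from dissection cannot be interpreted without evidence of survival. The early lethality has been described by just one laboratory, and its mechanism is unknown. A class can check it by plating a few spare embryos directly onto yucasin.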